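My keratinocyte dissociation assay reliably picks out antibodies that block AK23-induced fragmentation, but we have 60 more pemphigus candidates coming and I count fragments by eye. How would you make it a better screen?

I'd automate the counting and bring patient IgG in before choosing winners. AK23 is one mouse monoclonal against the Dsg3 adhesive interface, whereas patients have antibodies to several Dsg3 epitopes and often Dsg1. An excellent AK23 blocker could therefore fail against patient IgG, and a useful candidate could miss AK23 entirely.

1. Check how well AK23 predicts protection. Test about ten existing candidates, including some failures, against purified IgG from three to five patients with active pemphigus vulgaris. Start around 0.5 to 1 mg/mL and titrate to submaximal fragmentation, with healthy donor IgG as the control. If rankings agree, keep AK23 for the first pass. Otherwise, screen all 60 against a patient pool.

2. Photograph the wells. Stain the sheets with MTT, image under fixed lighting, and batch count with Analyze Particles in Fiji, using one threshold and minimum size. Check about 20 wells against your manual counts. Recording the largest fragment as a fraction of total sheet area helps when small pieces overlap.

3. Standardize the stress. Use 24-well plates, one cell bank, fixed calcium and dispase times, and an electronic pipette with a set speed and stroke count. Set the stroke count each day on spare control wells, since sheet strength varies.

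4. Screen in duplicate on two days, at one concentration where your best blocker just reaches full protection. Include unchallenged, challenge plus isotype, and reference blocker wells on each plate, and report percent protection.

5. Take the best ten into dose responses against individual patients outside the pool, covering mucosal and mucocutaneous disease. Rank on breadth first, and try pairs if protection is partial. Also test each candidate alone, because Dsg3 binders can disrupt adhesion themselves.

If patient material is scarce, ask a dermatology center about plasmapheresis waste, or use a mixture of cloned patient antibodies and save the IgG for finalists. Confirm the last few in human skin explants.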